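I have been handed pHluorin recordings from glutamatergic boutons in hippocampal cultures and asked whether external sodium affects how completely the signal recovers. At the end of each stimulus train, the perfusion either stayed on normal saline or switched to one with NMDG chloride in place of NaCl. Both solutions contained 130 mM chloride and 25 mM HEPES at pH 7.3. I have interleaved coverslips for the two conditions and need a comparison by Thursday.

Is matching HEPES enough here? It would not be if chloride had been replaced. The final vesicle pH then becomes sensitive to trapped buffer, and gluconate in 25 mM HEPES can leave a plateau that vanishes with less HEPES or with methanesulfonate. But this swap changes only the cation. Vesicles take up 130 mM chloride in both conditions, so I have no reason to request extra solutions. I will normalise each trace from baseline to the end of the train, fit an exponential with a free plateau, and compare plateaus across coverslips.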